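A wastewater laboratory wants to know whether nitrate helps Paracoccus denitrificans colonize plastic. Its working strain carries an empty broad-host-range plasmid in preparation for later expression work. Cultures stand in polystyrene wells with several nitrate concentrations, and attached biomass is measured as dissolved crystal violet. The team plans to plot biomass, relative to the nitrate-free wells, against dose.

Dye in a standing culture well can come from cells at the aerated waterline, W, and cells on the oxygen-depleted floor, F. The reader reports their sum, W + F.

If nitrate raises only the floor signal by a proportion p, the sum gains pF. Its proportional rise is therefore p × F/(W + F). When the floor starts with a tenth of the dye, doubling it adds just 10% overall. Anything that increases W flattens the dose curve, and an empty plasmid can do that. This behavior is known from Shewanella and needs checking in Paracoccus.

The formula thus calls for observing both terms. Run the plasmid-free parent beside the working strain at every dose. Once the stained wells are dry, and before any solvent goes in, photograph their sides and undersides. Score waterline and floor individually, and plot each against nitrate. Comparing the strains reveals whether the plasmid or its selection raises W. If W is small, use the totals. If it is large, base the curve on floor staining quantified from the images.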